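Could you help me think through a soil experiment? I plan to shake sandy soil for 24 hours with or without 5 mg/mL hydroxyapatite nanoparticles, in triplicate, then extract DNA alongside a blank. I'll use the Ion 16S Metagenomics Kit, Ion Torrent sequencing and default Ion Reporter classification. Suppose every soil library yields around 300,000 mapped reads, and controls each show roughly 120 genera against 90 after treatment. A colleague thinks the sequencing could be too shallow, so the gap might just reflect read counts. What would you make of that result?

Your colleague's concern would matter if the libraries were small or uneven, but yours are neither. At 300,000 mapped reads, a genus making up 0.01% of a library gets about 30 reads. Even allowing for reads being split among the kit's variable regions and for the software's minimum count filters, only genera near the reporting threshold should come and go by chance. Those filters apply equally to both groups. Losing a quarter of the genera through depth alone would probably take a severalfold shortfall in the treated libraries, and you have none.

I'd give more thought to hydroxyapatite binding DNA, since particles carried into the extraction could capture it after lysis, and your blank wouldn't reveal that. At 5 mg/mL they could have ample capacity. However, many soil lysis buffers contain phosphate, which competes for those sites, and binding is largely indifferent to which organism the DNA came from. It would therefore lower yield much more readily than richness. A nanogram of bacterial DNA is roughly 200,000 genomes, so recovery would have to fall to very little template before 30 genera dropped out. Similar read totals don't exclude that, because libraries are normalized, but DNA yields or 16S qPCR would show it. If treated yields collapse, add particles to control soil just before extraction and see whether that reproduces the gap.

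I would read 120 against 90, consistent across triplicates, as a treatment-associated fall in detectable genera that sequencing depth doesn't explain. Rarefying to a common depth should leave it essentially intact and settle your colleague's question. It needn't mean that 30 genera were killed, since DNA from dead cells can outlast 24 hours and growth of a few responders can push rare genera below the threshold. Look at which genera disappeared and whether others expanded before calling it toxicity.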